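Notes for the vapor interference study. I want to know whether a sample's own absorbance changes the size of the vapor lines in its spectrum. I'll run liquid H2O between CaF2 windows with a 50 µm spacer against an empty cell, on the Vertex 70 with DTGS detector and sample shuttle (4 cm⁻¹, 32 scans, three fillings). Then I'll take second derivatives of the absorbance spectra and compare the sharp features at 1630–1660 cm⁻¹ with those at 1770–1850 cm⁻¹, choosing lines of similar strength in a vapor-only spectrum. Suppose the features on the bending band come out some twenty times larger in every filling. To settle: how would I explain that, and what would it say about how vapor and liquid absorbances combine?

Before explaining the ratio, I need to know how much light gets through. Water's bending band has a molar absorptivity of roughly 20 M⁻¹ cm⁻¹, so 55 M over 0.005 cm gives an absorbance of about 5.5 to 6. That is only a few parts per million transmitted, far below what a DTGS measurement of 32 scans can quantify. At 1770–1850 cm⁻¹ the absorbance is roughly 0.7 to 1, which is comfortably measurable. I would be comparing a working region with an essentially black one.

In the black region, the sample spectrum consists of noise, stray signal and small offset or phase errors. Absorbance error scales as the transmittance error divided by transmittance, so these become huge, and the second derivative accentuates them. The empty-cell reference also still contains vapor lines. If the sample signal is a floor that lacks matching lines, they no longer cancel, however well the shuttle matches the humidity. That can give features at true vapor positions in every filling, so reproducibility wouldn't rescue the interpretation.

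Could there be a real dependence as well? Transmittances multiply, so true absorbances add. At 4 cm⁻¹ resolution, unresolved vapor lines on a sloping liquid band can cancel imperfectly, but that is another instrumental effect, and I couldn't extract it from an opaque region.

I would therefore attribute the twentyfold excess to running out of light at the bending band. It would give no evidence that liquid absorption strengthens vapor lines or that the absorbances fail to add. I would confirm that the single-beam signal near 1645 cm⁻¹ resembles a blocked beam, then repeat at about 6 µm, where the peak absorbance is roughly 0.7. With a deliberate humidity difference between sample and reference, I would expect matched vapor lines to be about equally large in both regions.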